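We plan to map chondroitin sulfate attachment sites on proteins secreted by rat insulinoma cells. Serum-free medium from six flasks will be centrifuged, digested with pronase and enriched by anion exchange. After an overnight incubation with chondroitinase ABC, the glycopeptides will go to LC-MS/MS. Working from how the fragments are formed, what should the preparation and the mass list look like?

The lyase leaves a four-sugar linker carrying k disaccharides, so a remnant has n = 4 + 2k sugars. Complete digestion gives k = 1, the familiar hexasaccharide.

However, anion exchange selects polyanions, so it also collects nucleic acids, which can inhibit the lyase. In this material, k = 2 can predominate even overnight. A list fixed at k = 1 then misses the main forms. Two requirements follow.

First, nucleic acids must go before the lyase arrives. Incubate 20 µg of glycosaminoglycan with 20 mU benzonase in 50 mM Tris-HCl, pH 8.0, 1 mM CaCl2 and 2 mM MgCl2 for 2 hours at 37 °C. Heat-inactivate, spin at 500 × g for 2 minutes, and wash the supernatant three times with water on a 10 kDa filter (5000 × g, 5 minutes each). This restores digestion.

Second, some longer remnants can survive cleanup, so k must vary:

M(k) = M(hexasaccharide glycopeptide) + (k − 1) × 379.111 Da.

Search k = 1 to 5 with sulfated and sialylated variants, match within 15 ppm, and verify the hits manually.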